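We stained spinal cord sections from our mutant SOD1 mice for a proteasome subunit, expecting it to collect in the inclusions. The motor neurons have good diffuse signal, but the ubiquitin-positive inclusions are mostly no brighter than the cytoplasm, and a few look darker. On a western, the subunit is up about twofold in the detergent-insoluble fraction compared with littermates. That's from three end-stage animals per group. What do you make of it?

My best bet is that some of the subunit is in the inclusions and the antibody is underreporting it, because compact, fixed aggregates often exclude antibodies or bury epitopes. Your data don't establish that yet, though. Ubiquitin staining doesn't prove good access, since ubiquitin is abundant enough to give a strong signal from only partial labeling.

The other serious possibility is that the staining is right and this subunit isn't enriched. Equal brightness is compatible with its being present at cytoplasmic levels, and dark inclusions may simply displace cytoplasm. The western can't settle this, because the insoluble material could come from small aggregates, neurites or the reactive glia that abound at end stage. Doubling a small insoluble pool might also be invisible by microscopy.

I would first run adjacent sections with and without retrieval. Try citrate at pH 6 and 95°C for 20 minutes, and separately about 70 to 90% formic acid for 5 minutes, using well-adhered sections. Costain for ubiquitin or SOD1, and compare inclusion to cytoplasm ratios in single confocal planes. Include a no-primary control, since motor neuron lipofuscin can mimic inclusions. A rising ratio after retrieval supports masking, and bright rims around dark cores would hint at poor penetration. Add an antibody to another subunit, ideally covering both the 20S core and the 19S regulator, as they need not be recruited together.

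For the western, twofold in three animals per group is suggestive. Plot each mouse, run the total and soluble fractions too, and load by equivalent starting tissue, since mutant pellets contain more protein overall. Wash the pellets and blot for a soluble protein to check carryover.

If several antibodies and retrievals show no enrichment, I would accept that and report increased insolubility without detectable concentration in inclusions. If the point is central to the paper, laser capture of inclusions with mass spectrometry gives an answer independent of antibodies.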